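A rule fitted to one kind of case makes the next kind look too familiar. That connects both things I've been reading.

An RNA probe carrying the quencher BHQ1 is dim in a tube but can shine in a gel, probably because the run modifies the quencher. Anyone applying the tube's dimness to the bands counts too much intact probe.

And in two-photon imaging near 590 nm, fixed DAPI's fading climbs less steeply with power than that of many dyes. Nobody knows why, but borrowing their rule exaggerates the penalty for turning up the laser.

Now for my own job.

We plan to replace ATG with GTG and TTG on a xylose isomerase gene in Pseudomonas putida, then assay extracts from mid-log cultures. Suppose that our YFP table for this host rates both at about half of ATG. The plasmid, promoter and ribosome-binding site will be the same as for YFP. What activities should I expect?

"Half and half" would be another familiar answer imported from elsewhere, with YFP as my tube, or my other dyes. It could have me treating two quite different strains as equivalent. The reading gives no direction for the error, since these cases share no mechanism.

What's known in E. coli is that even these common starts can shift severalfold and be overtaken by unconventional codons on a different gene, probably through RNA folding or nearby starts. I can only suspect that in Pseudomonas, so I'll promise no figure. Assaying all three constructs over a wide dilution series should show whether the table transfers. If we need half activity specifically, I'll randomize the isomerase's own start to NNN, screen about 100 colonies against ATG, and sequence, rebuild and retest the closest.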